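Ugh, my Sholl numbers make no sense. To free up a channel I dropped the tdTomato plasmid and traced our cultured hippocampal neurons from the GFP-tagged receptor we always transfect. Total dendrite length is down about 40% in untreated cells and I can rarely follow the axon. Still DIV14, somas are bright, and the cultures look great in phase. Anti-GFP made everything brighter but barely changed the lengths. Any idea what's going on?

You're most likely measuring where the receptor goes rather than the whole neuron. tdTomato fills the cytoplasm, while many tagged receptors are sparse in thin distal dendrites and largely excluded from axons. That explains why anti-GFP added brightness without adding length, and why the cultures still look healthy.

Here is what I'd do:

1. Confirm it by putting tdTomato back for a few coverslips and tracing the same ten or so neurons independently in each channel. Old two-channel images would let you do this today. If tdTomato gives your usual lengths and GFP falls short, you have your answer.
2. Restore a fill for morphology. If you need red for something else, use mTagBFP2 or a far-red protein. If every channel is taken, run Sholl on sister coverslips, or add soluble GFP if you don't need to measure the receptor signal.
3. If the filled cells are also short, check whether dropping tdTomato increased the amount of receptor plasmid. Return to the original dose and make up the total DNA with empty vector.

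For coverslips already fixed, MAP2 staining can rescue dendrite tracing where the cells are sparse enough to separate, although it won't show axons. Don't pool the receptor-based tracings with your earlier data or use them to compare treatments, because a change in receptor trafficking would look like a change in branching.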